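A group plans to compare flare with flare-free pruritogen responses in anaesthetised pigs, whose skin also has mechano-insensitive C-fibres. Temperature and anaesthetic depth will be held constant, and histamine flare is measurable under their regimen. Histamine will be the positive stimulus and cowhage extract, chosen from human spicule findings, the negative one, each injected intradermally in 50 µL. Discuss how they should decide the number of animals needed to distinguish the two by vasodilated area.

Anaesthesia might be expected to abolish the response, but flare remains measurable under this regimen.

A sample size rests on an expected difference, and this one is imported from a different mode of application. Where the route governs which targets a substance meets, a negative control can turn positive on changing it.

In humans, cowhage gives about 1 cm² of vasodilation on spicules but well over 10 cm² when injected, probably because deeper mechano-insensitive endings become accessible. In pigs this is only a suspicion. If it holds, the true difference will be much smaller than assumed, the experiment will be underpowered, and extra animals will not make the control flare-free.

The group should therefore settle the negative stimulus before calculating anything. Cowhage belongs on spicules. The best injectable candidates are β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4, which cause itch without widespread flare in people. A small pilot should compare them with vehicle and histamine, and confirm that they excite pig afferents at all. Animal numbers should come from that pilot's differences and variability.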